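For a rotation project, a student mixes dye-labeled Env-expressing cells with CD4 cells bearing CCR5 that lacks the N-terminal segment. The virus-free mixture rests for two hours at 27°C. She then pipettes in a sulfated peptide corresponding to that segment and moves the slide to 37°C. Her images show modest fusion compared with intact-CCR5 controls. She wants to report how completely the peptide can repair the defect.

The telling detail is that the peptide arrived after the two-hour rest.

**Why might her result be too low?** Truncated CCR5 apparently takes hours to engage Env and does so only with peptide bound. Her rest never advanced that step. After warming, Env probably inactivated before much assembly occurred, potentially costing severalfold in rescue.

**What should she do instead?** She should supply 200 μM peptide at mixing, wait two hours at the warmest temperature that blocks fusion with peptide present, and then allow two hours at 37°C without washing. About 27°C should work. The intact control needs about 18°C, where truncated CCR5 engages poorly. With F as fused cells over fused cells plus unfused targets touching effectors, rescue is 100 × [F(truncated with peptide) − F(truncated alone)]/F(intact).

**What must she check?** Saturating gp41 inhibitor given just before warming should leave the dyes unmixed. Evidence across Envs is thin, so she should compare early addition, late addition and direct coculture, seek a plateau with longer waits, and match receptor density. Her figure then reflects capacity under favorable conditions.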